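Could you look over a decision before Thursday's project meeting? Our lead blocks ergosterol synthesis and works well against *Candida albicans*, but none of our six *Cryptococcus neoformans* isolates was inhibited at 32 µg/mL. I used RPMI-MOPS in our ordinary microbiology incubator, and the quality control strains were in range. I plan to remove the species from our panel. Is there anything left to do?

Please run one more experiment first. Your incubator supplies room air, and membrane-directed compounds can miss *Cryptococcus* there yet inhibit it at the CO2 level found in tissue.

Seed two dilution plates from each isolate's suspension. Give one air and the other 5% CO2, setting both incubators to 35°C. After 72 hours, read complete inhibition against each plate's own well-grown control, and confirm that the pH held.

If CO2 brings potency near your *Candida* result, keep the species. If both plates are negative, deprioritize it. Evidence beyond triazoles is thin, so your lead needs its own measurement.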